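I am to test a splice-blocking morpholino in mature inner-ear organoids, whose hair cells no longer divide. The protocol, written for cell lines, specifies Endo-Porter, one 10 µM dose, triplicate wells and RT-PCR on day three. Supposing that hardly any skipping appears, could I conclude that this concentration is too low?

That would be one observation, timed for other cells, and an effect with a long run-up looks like nothing at first. The drug illudin S keeps slowing DNA copying for hours after washout, probably because it needs activating, so sensitive cells look nearly normal if tested immediately. My day-three gel could similarly make an adequate dose look useless.

I only suspect this for ear tissue. But in mature retinal organoids, on limited evidence, one such dose yields about a third skipped by week four, weekly dosing yields over half, and toxicity climbs from 25 µM. So I could conclude only that little had happened by day three. I'll run single and weekly 10 µM arms with matched controls, sample weekly for a month, and see whether skipping grows before I touch the concentration.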